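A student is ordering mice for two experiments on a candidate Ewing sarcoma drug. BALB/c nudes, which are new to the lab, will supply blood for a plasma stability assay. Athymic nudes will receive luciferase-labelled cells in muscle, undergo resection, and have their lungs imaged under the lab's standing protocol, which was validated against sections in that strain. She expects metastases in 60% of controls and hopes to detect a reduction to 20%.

**1. When can a new strain make lung imaging misleading?**

It can mislead when the new host keeps metastases too small to detect despite similar incidence. Scoring and power must then rest on histology. Laboratories differ on this, so check images against sections in any new host.

**2. Does that concern apply here?**

No. The BALB/c nudes only supply blood. The tumors grow in the host where imaging is already validated.

**3. How should she proceed?**

She should score luminescence as usual, with about 23 evaluable mice per arm for 80% power at two-sided 5% significance.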